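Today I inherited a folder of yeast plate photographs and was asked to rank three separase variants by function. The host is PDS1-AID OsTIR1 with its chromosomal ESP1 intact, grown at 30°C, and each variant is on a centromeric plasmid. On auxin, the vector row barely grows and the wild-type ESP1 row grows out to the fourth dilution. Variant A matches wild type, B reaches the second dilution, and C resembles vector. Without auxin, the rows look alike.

These growth differences arise because losing securin disturbs both the activation and the inhibition of separase. Which loss dominates determines how I should rank the rows. When a degron leaves enough securin to activate the enzyme but too little to hold it back, cells can suffer from excess activity, and weak alleles look healthiest. In that state, an additional wild-type copy makes growth worse.

Here the wild-type plasmid grows far better than vector. These cells are short of separase function under these conditions, so I can score this as a normal rescue experiment.

I will report that A is indistinguishable from wild type, B rescues partly, and C gives no detectable rescue. I will confirm the order with independent transformants at the same temperature and auxin dose, then check protein levels in case B or C is simply scarce. I won't call C catalytically dead, since colonies cannot tell me why it fails. The ranking stands as A, then B, then C.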